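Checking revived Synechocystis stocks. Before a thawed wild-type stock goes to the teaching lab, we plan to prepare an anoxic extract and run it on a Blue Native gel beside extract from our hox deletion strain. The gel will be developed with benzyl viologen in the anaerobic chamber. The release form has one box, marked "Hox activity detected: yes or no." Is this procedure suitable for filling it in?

Yes, stain in the chamber as planned. Chamber staining becomes a problem when a conclusion depends on a particular form being absent, because benzyl viologen in that gas misses a prominent Hox band near 210 kDa that stains under 100% H2. The release form asks only whether Hox is active. The other two prominent bands show in chamber gas and answer that question, whatever keeps the largest from staining.

1. Prepare the stock and deletion extracts in parallel, and keep both anoxic. Air exposure can cost you bands, including the one near 165 kDa with this stain.

2. Measure protein and load equal amounts in neighboring lanes, with a native size marker. Equal loads make the deletion lane a fair control, and the marker helps you locate the bands.

3. Run the Blue Native gel anoxically with 1 mM DTT. These are the conditions under which the expected pattern is known.

4. Cover the gel with 1 mM benzyl viologen staining solution and leave it open to the chamber gas. The few percent of hydrogen there is enough for detecting Hox activity. Keep both lanes in one tray so that they receive the same treatment.

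5. Look for bands near 165 and 140 kDa, and photograph the gel before taking it out. Reduced viologen loses its color in air.

6. Compare the lanes. A stained band that is present in the stock and absent from the deletion strain is real Hox activity. Expect a blank near 210 kDa, and do not count it against the stock.

7. Record the dye, gas and staining time with the photograph, so that later readers know what was tested.

When the stock shows a band that the deletion strain lacks, tick "yes" and release it.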